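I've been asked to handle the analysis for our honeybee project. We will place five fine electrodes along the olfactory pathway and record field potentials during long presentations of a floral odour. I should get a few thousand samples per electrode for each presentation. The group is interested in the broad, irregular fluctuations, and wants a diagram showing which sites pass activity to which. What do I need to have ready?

Neural signals can influence each other nonlinearly, and such dependence carries information that a linear model may not capture. A site could, for instance, follow the square of its input. My first thought was that partial directed coherence (PDC) would just overlook that connection. But in a five-channel simulation, two squared outputs from one driver fill both PDC and the directed transfer function with false arrows, even with phase-shuffled significance testing. The model might be using other channels as proxies, though that explanation is unconfirmed.

So I'll start with partial mutual information on mixed embedding (PMIME), which gets that network nearly right and is worth the extra computing. I'll use nearest-neighbour estimation, look back 5 samples (further if conduction delays require it), and draw an arrow for every score above zero. Beside it I'll put PDC, thresholded at p < 0.05 with 100 phase-shuffled surrogates. A crowded PDC diagram quite unlike PMIME's would only hint at nonlinearity.

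Labs get differing results on this, and I can't assume it carries over to bees. I'll generate about 100 artificial five-channel recordings with our length and spectra, giving one driver two quadratic links as strong as seems believable. I'll repeat that with every link linear, then tally invented and missed arrows for both methods. That tests performance without revealing the cause of any failure.

If PDC's false arrows are rare in both sets, I can keep it for linear links. If they're common, I'll try standardised channels with iterative amplitude-adjusted surrogates, and accept that version only if false arrows become rare while real linear ones remain.

PMIME handles band-limited coupling badly, so coupling that is both band-limited and nonlinear would make me call the network unresolved. So would both methods failing my simulation. Short of that, if PDC can't be rescued, the group gets the PMIME diagram.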